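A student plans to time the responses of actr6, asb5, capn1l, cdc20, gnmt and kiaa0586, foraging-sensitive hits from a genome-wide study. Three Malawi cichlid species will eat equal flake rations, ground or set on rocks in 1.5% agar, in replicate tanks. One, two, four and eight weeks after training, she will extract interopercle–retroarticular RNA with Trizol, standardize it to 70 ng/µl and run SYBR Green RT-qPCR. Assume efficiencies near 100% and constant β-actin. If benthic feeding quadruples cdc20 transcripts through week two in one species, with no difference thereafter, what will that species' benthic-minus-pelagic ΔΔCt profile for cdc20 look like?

Let's walk from the food to the fluorescence. The agar holds flakes on the rocks, but only benthic fish eat it, so could it do something else? At 1.5%, the gel is mostly water with a little poorly digested polysaccharide, and the flake rations are equal. Agar can inhibit PCR, but it passes through the gut while we extract a dissected jaw ligament, so meaningful carryover is implausible. Any nutritional effect would bear on why cdc20 rose, without changing how a fourfold rise reads.

Next, Trizol releases RNA but can leave phenol and guanidine behind, which can distort the concentration reading or hinder reverse transcription in small preparations. So 70 ng/µl may be slightly off. However, an input error shifts cdc20 and β-actin together and cancels, and efficiencies near 100% argue against appreciable PCR inhibition.

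Finally, SYBR Green reports any double-stranded product, including one from genomic DNA carried over from the interphase. If that background equalled the pelagic cdc20 signal, our fourfold difference would become five over two, or about −1.3 cycles. At a tenth of that signal, we would still get about −1.9. Serious compression needs both substantial contamination and primers that amplify it, and nothing here points to that. Ordinary no-RT wells and melt curves will check the background.

Now we can do the arithmetic. Four times the template crosses threshold two cycles earlier, and β-actin stays put, so benthic ΔCt is two lower than pelagic ΔCt. We expect a benthic-minus-pelagic ΔΔCt of about −2 at weeks one and two, and about 0 at weeks four and eight, corresponding to fold changes of 4, 4, 1 and 1. The difference disappears somewhere between weeks two and four, which is as closely as this sampling can place it.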